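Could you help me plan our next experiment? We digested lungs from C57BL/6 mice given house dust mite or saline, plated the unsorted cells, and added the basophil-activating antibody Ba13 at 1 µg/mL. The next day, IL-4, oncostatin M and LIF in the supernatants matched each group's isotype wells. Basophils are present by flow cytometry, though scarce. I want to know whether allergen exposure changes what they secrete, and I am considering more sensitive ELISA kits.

Flat readings like these can arise when responsive lung basophils receive an ineffective trigger. Ba13 targets CD200R3, and although the cells express its transcript, that dose may release none of your three cytokines from a digest. The reason is unknown. Change the stimulus before buying kits.

Seed fresh digests at one million cells per well and add the anti-FcεRIα antibody MAR-1 at 1 µg/mL. Even the saline group should need no priming. Keep Ba13 in neighboring wells, because experience varies between labs and you should confirm the difference yourself. Harvest after 3 hours, when spontaneous release is lower. By 24 hours, the LIF increase has gone.

Give each group its own unstimulated and isotype wells, and count its basophils, since dust mite can raise basal and stimulated oncostatin M without expanding that population. If MAR-1 lifts IL-4 above isotype while Ba13 does not, your cell numbers and IL-4 kit were adequate. Then compare the increases over isotype between groups, and confirm their source by basophil depletion.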